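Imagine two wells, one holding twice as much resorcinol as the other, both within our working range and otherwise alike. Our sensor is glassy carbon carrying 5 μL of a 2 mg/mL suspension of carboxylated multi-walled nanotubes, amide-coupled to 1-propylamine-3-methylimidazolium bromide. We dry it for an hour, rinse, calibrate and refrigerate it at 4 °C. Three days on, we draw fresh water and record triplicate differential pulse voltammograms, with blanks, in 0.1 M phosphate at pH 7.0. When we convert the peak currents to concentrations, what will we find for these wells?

The conversion assumes that the electrode keeps its calibrated sensitivity for three days. Loss of the ionic liquid could change that, but the imidazolium groups are covalently attached to insoluble nanotubes, and loose material was rinsed away before calibration. Refrigerated drift is likely to be small, roughly a few percent. Even a 10% loss would lower both estimates together and leave their ratio essentially intact.

Fouling deserves more attention because resorcinol oxidises irreversibly to products that can coat carbon. To erase the difference, sensitivity would have to halve between the two wells. Some decline is plausible, but that much is unlikely over a few brief scans of dilute samples on a high-area film, and it would be evident as steadily shrinking peaks within each triplicate. A standard run before and after the samples would measure both this loss and any since calibration. Because the waters are otherwise alike, any matrix effect on sensitivity should be shared.

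The richer well should therefore read about twice the resorcinol concentration of the other, with both estimates reasonably close to their true values once dilution into the buffer is allowed for.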